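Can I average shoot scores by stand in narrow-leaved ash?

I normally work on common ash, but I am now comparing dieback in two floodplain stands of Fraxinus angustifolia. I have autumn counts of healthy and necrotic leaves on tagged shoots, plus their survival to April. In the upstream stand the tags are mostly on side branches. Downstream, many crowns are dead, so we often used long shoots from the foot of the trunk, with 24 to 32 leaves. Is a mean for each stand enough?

Those means would confuse stand with shoot type. In common ash, very vigorous shoots with over 20 leaves, typically collar sprouts, can have much less necrosis and next-spring mortality than ordinary shoots, even on very sick hosts. If your species behaves similarly, the downstream stand could look healthier precisely because its crowns have died.

The evidence is limited even in common ash, so check both the pattern and the cutoff in yours. Within each stand, graph necrosis and death against leaf count, marking basal and branch shoots differently. Split provisionally at more than 20 leaves. Compare the stands using ordinary branch shoots, with a binomial model that includes a tree random effect, and give the vigorous shoots their own row in the table. Then repeat the comparison with everything included to see how far it shifts.

If few branch shoots were tagged downstream, say that the comparison is weak, report crown dieback alongside it, and tag surviving branches next season. Clean basal growth does not demonstrate that those trees are resistant.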